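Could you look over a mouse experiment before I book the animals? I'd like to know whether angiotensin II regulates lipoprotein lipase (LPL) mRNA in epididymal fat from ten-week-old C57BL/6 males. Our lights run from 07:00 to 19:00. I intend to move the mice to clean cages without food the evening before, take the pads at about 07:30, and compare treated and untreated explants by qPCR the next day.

I would drop the fast and move the dissection to 13:00. In perirenal explants from male rats, angiotensin II lowers LPL mRNA when fed donors are sampled 6 or 12 hours after lights-on. The response is undetectable at lights-on or mid-dark, and a 12-hour fast removes it. This isn't established for mice or epididymal fat, but a negative result on your schedule would be hard to interpret.

1. Leave food in the cages until euthanasia.
2. Keep epididymal fat separate from other depots. In rats, inguinal fat responds with a rise in LPL.
3. Give all explants the same preculture.
4. Divide each mouse's tissue between vehicle and 1 µM angiotensin II for 12 hours, and compare within animals.

If you need the morning slot, first run several fed mice at each of 07:30 and 13:00 and compare suppression directly. Keep mornings if both give a clear, similar drop. If neither does, check food access, depot, peptide and explant health before calling the hormone inactive. Without that pilot, book fed mice for 13:00.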